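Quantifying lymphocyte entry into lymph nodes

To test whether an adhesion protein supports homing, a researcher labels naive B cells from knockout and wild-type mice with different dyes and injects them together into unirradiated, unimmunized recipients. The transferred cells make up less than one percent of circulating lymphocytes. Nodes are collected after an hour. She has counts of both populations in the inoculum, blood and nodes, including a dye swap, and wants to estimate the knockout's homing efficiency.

Use the standard homing index, with the co-injected wild-type cells as the baseline. For each mouse, divide the knockout:wild-type ratio in the nodes by that ratio in the inoculum. Average the log indices across mice, calculate a confidence interval, and transform back. An index below one indicates reduced accumulation of knockout cells.

Such ratios can mislead when one population changes the other's access to something scarce. During an immune response, for example, mutant B cells may capture T cell help and slow their wild-type partners. Identifying which side changed then requires separate comparisons with parallel wild-type:wild-type mixes.

Here, the donors are a trace addition to normal lymphocyte traffic, and they neither expand nor seek help during the hour. The host's own cells set the conditions for entry, so knockout cells cannot appreciably shift the wild-type baseline.

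Complete the usual checks by confirming that the dye swap agrees and inspecting the blood ratio for unequal availability. If both are satisfactory, interpret a reduced index as a homing defect of the knockout cells.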